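Labelled galactose lets us follow how fibroblasts build their sugar-bearing lipids. Cut back ordinary glucose to favour the label, though, and labelling reportedly drops. The cells still have a sugar, but probably not the one they need for energy and building materials.

Or take mould-like oomycetes in still broth. The mat keeps gaining weight, and sugar may remain, when the amino acids are nearly gone. Species react differently to that shortage, so it distorts comparisons between them. Both cultures look provided for, and both results reflect what the medium lacks.

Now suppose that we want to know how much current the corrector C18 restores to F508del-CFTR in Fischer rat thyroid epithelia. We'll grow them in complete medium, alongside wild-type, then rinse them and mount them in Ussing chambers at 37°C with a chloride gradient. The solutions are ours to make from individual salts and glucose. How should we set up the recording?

At that rinse, we swap a rich environment for a handful of chosen ingredients. Anything needed but forgotten will cap performance, and we'll think we've measured the cells' limit. Our two genotypes, like those species, have unequal needs, so C18 could look feeble beside a flawless control.

The analogy can't tell you which ingredient matters, and this effect is much faster than starvation. You have to know that phosphate-free solutions lower corrector-rescued F508del current and leave wild-type apparently untouched. So put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, counting their potassium against your KCl. Build the gradient with sodium gluconate, because phosphate helps only when apical sodium is present. Then measure CFTRinh-172-sensitive current from corrected, vehicle and wild-type inserts in those same solutions.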